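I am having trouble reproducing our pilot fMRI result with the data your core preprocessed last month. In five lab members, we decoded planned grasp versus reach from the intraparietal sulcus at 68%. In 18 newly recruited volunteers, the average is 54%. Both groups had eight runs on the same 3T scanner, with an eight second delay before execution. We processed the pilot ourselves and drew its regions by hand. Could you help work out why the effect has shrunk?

My best bet is that the pilot overestimated the effect. Five people give a noisy estimate, and hand-drawn regions inflate accuracy if they were guided by maps from the runs you decoded. Practiced lab members also tend to move less and plan more consistently. Our preprocessing could contribute too, and that is the quickest thing to test.

Send us the raw pilot data to run through our pipeline, and put five or six new volunteers through yours, keeping the region definition and classifier fixed. If accuracy follows the pipeline, we should check registration, smoothing and nuisance regression, then try unsmoothed data in native space.

Next, decode both groups using regions defined from an atlas or independent localizer, leaving one run out and keeping voxel selection inside the training folds. If the pilot falls toward 54%, its regions were either biased or better tailored to individuals. Selecting each person's voxels from training runs alone should recover only the real advantage.

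If the gap survives, compare head motion, errors and execution decoding in motor cortex. Poor execution decoding suggests data quality or event timing problems. Good execution with weak delay decoding suggests volunteers aren't planning ahead, which practice and occasional early go cues should help.

Finally, run a group permutation test, because 54% may be real. Use that estimate to size further studies.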